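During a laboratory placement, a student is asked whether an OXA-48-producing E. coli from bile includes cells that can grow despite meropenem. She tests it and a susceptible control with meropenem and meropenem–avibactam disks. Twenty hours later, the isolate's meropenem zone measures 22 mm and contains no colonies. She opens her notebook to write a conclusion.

1. What can she conclude about subpopulations?

The result is undetermined, because survivors may not have formed visible colonies yet.

2. How should she finish?

She should photograph, reincubate at 37 °C and look again at 40 hours overall. E. coli colonies within the zone make it positive, while continued absence makes it screen-negative. Evidence is sparse, so confirmation needs population analysis profiling.

3. What if the antibiotic deteriorates meanwhile?

She keeps the control and combination disk incubating equally long. A clear control zone argues against deterioration alone, and colonies prevented by avibactam suggest enzyme-dependent growth.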